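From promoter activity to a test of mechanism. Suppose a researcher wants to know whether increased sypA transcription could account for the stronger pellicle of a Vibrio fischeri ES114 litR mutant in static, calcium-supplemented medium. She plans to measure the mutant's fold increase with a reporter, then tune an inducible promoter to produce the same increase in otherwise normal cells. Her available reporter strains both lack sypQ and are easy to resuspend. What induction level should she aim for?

A regulator's measured effect can depend on a matrix deletion even when mutant and control both carry it. In these cultures, removing litR approximately doubles sypA reporter activity if sypQ is absent, but barely increases it if the polysaccharide genes are intact. An induction target taken from the convenient pair could therefore imitate an increase that the pellicle-forming mutant never undergoes.

The reason has yet to be tested. The combined loss of regulator and polysaccharide may stimulate transcription. Alternatively, the sticky mutant's most active cells may evade collection or lysis, masking a real increase. The intact reading must therefore be checked before it is trusted.

First, grow wild type, ΔlitR, ΔsypQ and the double mutant together under the pellicle conditions, in biological replicates. Shaken cultures are no substitute, as they show no clear rise even without sypQ.

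Second, sample surface films and clumps along with the liquid. Strains lacking sypQ can still form a film, so liquid alone could misrepresent both pairs.

Third, divide ΔlitR activity by wild-type activity, and double-mutant activity by ΔsypQ activity. Close agreement in properly sampled cultures permits continued use of the deletion for this promoter and condition. If the ratios differ, report both and postpone setting the target.

Fourth, attempt to resolve the difference by harvesting all four cultures entirely, including film and wall growth. Lyse them mechanically, confirm lysis, and calculate activity per total protein.

Finally, compare the new ratios. If the gap closes from either side, the routine assay was probably at fault, and the whole-culture value is the one to use. If it persists with recovery, lysis and normalisation verified, the backgrounds truly differ, and the intact value applies.

The researcher should tune induction to that verified value. If it is close to one, there is little increase to imitate, and she should investigate other routes from LitR to the pellicle.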